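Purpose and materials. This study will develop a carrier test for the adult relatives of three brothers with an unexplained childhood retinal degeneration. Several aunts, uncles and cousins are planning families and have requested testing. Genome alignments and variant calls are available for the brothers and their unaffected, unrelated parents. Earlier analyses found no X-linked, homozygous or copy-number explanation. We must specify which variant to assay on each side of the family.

Target selection. The assays depend on identifying both causal alleles, and requiring a parental call for each would drop the gene if either call were missed. We will therefore first list all genes in which the brothers share two or more rare heterozygous coding or splice-region variants. Parental genotypes will then serve to rank and phase the pairs. Any shared variant called in neither parent will be retained pending inspection of the parents' reads, because carriers can be reported as homozygous reference, particularly beside repeats. Relatives will be tested only after Sanger sequencing confirms each variant and its parental origin.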